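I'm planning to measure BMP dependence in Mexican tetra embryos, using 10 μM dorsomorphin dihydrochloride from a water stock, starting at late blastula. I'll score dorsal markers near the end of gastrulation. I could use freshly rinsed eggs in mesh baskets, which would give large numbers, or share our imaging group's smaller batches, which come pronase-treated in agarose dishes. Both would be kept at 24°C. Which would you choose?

Most people would ask about DMSO toxicity, but your stock is aqueous. What matters more is that one option leaves a shell between drug and tissue. Shielded material tends to look insensitive because it experiences less than the nominal treatment. In bacterial cultures, similarly, acid extraction can overlook plentiful peptide, probably because membrane vesicles protect it.

Your basket eggs retain their chorions, so their large numbers might give a precise underestimate of BMP's role.

I'd choose the imaging batches, making sure that the chorions are off before dosing. That is the recommendation for zebrafish, where this salt at 10 μM causes moderate dorsalization but reportedly much less in intact eggs. The mechanism is untested, and I can only suspect the same in tetras.

To settle it, divide one spawn four ways: chorions on or off, with drug or water. Wash out the pronase three times, keep naked embryos submerged, and use drug-equilibrated agarose for both treated groups. Switch to baskets only if intact embryos are dorsalized as often and as severely as naked ones.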